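A cell biologist would naturally assume that any vial of antimycin A, a respiration blocker, is as good as another. Yet I read that one lot can arrest heart-derived cells while others hardly affect growth, although all raise the same stress marker. The reason is unknown.

Albumin holds a smaller surprise. Gold nanoclusters grown in it glow a little less if the supplier has stripped out its fatty acids, which probably stiffen the clusters' surroundings or make them less polar. Both results depend on a manufacturing history that the name conceals.

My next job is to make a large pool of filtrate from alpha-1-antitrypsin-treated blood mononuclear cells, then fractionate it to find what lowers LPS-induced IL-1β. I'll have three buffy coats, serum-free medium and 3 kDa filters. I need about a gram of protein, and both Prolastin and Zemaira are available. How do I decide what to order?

My protein could be as source-dependent as the antimycin, and I might fractionate a pool containing no activity. As with albumin, though, there's a candidate property, so I needn't screen blindly.

Suppression accompanies free Cys232 thiol, though that isn't proof of cause. Zemaira's reducing step leaves it abundant, while thiol-poor Prolastin should give next to nothing. Results with ATP-triggered release would steer me to exactly the wrong product.

I'll sample a Zemaira lot, measure its thiols after buffer exchange, and pilot it at 4 mg/ml for 30 minutes beside Prolastin. I'll reserve that lot only once its filtrate lowers IL-1β and its cell-free control doesn't.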